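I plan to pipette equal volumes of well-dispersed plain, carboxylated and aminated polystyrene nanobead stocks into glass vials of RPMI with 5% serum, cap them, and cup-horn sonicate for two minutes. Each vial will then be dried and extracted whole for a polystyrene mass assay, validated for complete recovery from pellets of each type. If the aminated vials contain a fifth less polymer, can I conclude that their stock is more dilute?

You are giving three surfaces the same treatment, which can skew a comparison when it suits only some of them. In microbiology, for instance, one dosing schedule can reveal one aldehyde's ability to help copper kill bacteria while concealing another's. With beads, sonication in serum-containing medium can clump the aminated type while sparing the others, changing how much reaches cells.

For that to mislead you, though, the measurement must respond to clumping. Yours takes everything in the vial, and recovers even pelleted material. A cluster contains the same mass of polystyrene as the beads that formed it, and you take no subsample after sonicating.

So yes, provided that the gap exceeds your replicate scatter, the aminated stock is more dilute. Its beads may well aggregate, but you can sonicate all three as planned.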